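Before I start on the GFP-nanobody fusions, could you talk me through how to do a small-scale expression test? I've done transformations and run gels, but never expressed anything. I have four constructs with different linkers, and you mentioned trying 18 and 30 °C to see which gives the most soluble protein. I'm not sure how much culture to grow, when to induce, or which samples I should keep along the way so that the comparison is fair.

Grow each construct overnight in your expression strain, then dilute 1:100 into 25 mL LB with antibiotic in a 125 mL flask. Shake at 37 °C to an OD600 of about 0.6 and save 1 mL as your uninduced sample.

Split each into two 10 mL cultures, cool to temperature and add 0.2 mM IPTG (assuming a T7 or lac promoter). Give them four hours at 30 °C or overnight at 18 °C.

Measure the final ODs and pellet equal amounts of cells, such as 2.5 mL at OD 2. Lyse in 500 µL B-PER with lysozyme and DNase, save some total lysate, then spin hard for ten minutes. Keep the supernatant and resuspend the pellet to match. Avoid sonicating, which can make fluorescent aggregates look soluble. That may not hold for your fusions, so check by lysing a spare sample both ways.

Run equal volumes and pick the strongest full-length soluble band, since cleaved GFP still glows.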